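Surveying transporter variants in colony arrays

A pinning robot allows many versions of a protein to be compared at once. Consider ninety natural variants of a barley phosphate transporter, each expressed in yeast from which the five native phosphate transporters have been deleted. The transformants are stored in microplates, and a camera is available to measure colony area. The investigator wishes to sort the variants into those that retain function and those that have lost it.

Most people would first pin the collection onto agar with inorganic phosphate (Pi) as its sole phosphorus source and count the blank positions as inactive. However, a colony then forms only if the variant meets the entire phosphorus demand, so partial and complete losses can look identical. Supplying 1 mM glycerol-3-phosphate (G3P) provides a baseline of growth to which a weak variant can add. The array should therefore be pinned both with and without it.

The base medium contains phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Use a glucose-active promoter, and exclude galactose, which would switch on a galactose-inducible PHO84 rescue plasmid. Prepare two sets at 0, 0.1, 1 and 10 mM KH₂PO₄, with potassium equalized by KCl. Add filter-sterilized G3P to one set once it has cooled.

Raise the cells in selective medium with 1 mM G3P to an OD₆₀₀ of 1, wash them, and hold them without phosphorus for four hours. Pin from suspensions of equal density. Every plate needs the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector. At 28°C, photograph supplemented plates after about three days and unsupplemented plates for up to six.

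Because G3P feeds every colony, score size relative to the empty-vector mutant on that plate, at the Pi levels where controls differ most. Variants that rescue on Pi alone have the strongest support. Those that lead only with G3P are probably weakly active, provided the lead depends on Pi. Only those with no Pi-dependent advantage in either series belong in the class without detectable activity.

Experience with the supplement is limited, and its dose has not been optimized. Check borderline variants in at least three independent liquid cultures with 1 mM G3P and 1 mM Pi. Look for better growth than the empty vector over about 28 hours, and more phosphorus per dry mass in washed cells at an OD₆₀₀ of 1. Rankings may shift in liquid, and transport rates require radiolabeled Pi.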